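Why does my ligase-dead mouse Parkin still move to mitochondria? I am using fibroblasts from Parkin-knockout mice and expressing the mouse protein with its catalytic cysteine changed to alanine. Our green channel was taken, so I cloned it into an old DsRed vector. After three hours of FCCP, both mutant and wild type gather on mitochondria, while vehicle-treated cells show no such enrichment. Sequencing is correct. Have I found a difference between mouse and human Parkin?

Suspect DsRed before the species, because DsRed is a tetramer. Inactive Parkin usually recruits poorly since it cannot deposit the ubiquitin that PINK1 turns into extra docking sites. A self-associating tag can bypass this feedback, probably because one molecule bound to phospho-ubiquitin brings its partners with it. Even dimeric GST is enough for human C431A. That evidence comes from overexpression in one cell line, so extending it to DsRed in mouse cells needs a test.

Put wild type and mutant into an HA vector and run them beside both DsRed fusions at similar expression. Your wild-type control cannot expose the effect, since it translocates with either tag. Also add the mouse equivalent of human A320R to the DsRed mutant to disrupt phospho-ubiquitin binding. Score over 100 cells per condition in each of three experiments, with FCCP and vehicle.

If the HA mutant stays largely cytosolic and the binding mutation abolishes the red enrichment, the tag rescued recruitment. Use the HA pair for any claim about whether mouse Parkin needs catalysis to translocate.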